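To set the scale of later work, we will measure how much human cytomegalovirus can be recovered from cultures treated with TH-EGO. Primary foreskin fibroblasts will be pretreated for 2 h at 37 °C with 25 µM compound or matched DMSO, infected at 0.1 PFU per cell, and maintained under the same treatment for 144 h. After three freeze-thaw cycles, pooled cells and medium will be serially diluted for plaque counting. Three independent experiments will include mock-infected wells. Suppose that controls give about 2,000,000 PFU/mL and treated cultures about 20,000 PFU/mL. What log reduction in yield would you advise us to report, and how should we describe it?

Let's put the two titres side by side: 2,000,000 over 20,000 is 100, or 6.3 minus 4.3 in log units.

Could we simply be running out of living cells after six days in compound? For cell loss alone to explain this, we would need to lose roughly 99% of producing capacity, or about 90% per round if the effect compounds over two rounds. Losing a fifth of the cells would cost only about 0.1 to 0.2 log. Destruction on the required scale would be obvious in treated mock-infected wells, and nothing given suggests it. Subtler metabolic stress could contribute, so a matched viability reading is needed before we claim selectivity, but the amount recovered stands either way.

Could compound carry over into the plaque assay? We would count the treated sample at roughly a 100- to 1,000-fold dilution, leaving at most 25 to 250 nM before the overlay dilutes it further. That is unlikely to matter.

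We should report a 2.0 log10 reduction, meaning 100-fold or 99%, in total recoverable infectious virus (cells plus medium) relative to DMSO, at 25 µM and 144 h after infection at 0.1 PFU per cell. This is a multicycle yield reduction and does not identify the step affected.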